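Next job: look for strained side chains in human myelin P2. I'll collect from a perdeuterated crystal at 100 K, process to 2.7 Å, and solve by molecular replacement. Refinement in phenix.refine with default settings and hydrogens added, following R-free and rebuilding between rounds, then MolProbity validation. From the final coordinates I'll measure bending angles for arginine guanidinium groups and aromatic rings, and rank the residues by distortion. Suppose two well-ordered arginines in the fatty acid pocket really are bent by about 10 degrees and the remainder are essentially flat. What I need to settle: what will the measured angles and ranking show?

I'm comparing each side chain with a flat ideal, so I need to ask where its refined shape comes from. Perdeuteration doesn't worry me, since X-rays see essentially the same heavy-atom geometry. The restraints do, because refinement pulls these groups towards the very planarity I'm measuring against.

How much evidence opposes that pull? A 10 degree bend over a 1.3 Å bond moves an atom by roughly 0.2 Å. At 2.7 Å, a guanidinium group is a single blob, coordinate uncertainty is around 0.3 Å, and I have only about as many reflections as parameters. Default planarity restraints work on a scale of hundredths of an ångström. Even with some extra latitude at the arginine Cδ, the restraints will dominate.

I might hope that equal restraints would shrink every angle proportionally and preserve the order. But the surviving signal would be tiny, while residual distortions vary with local density, clashes and rotamer errors. Those don't cancel between residues. Good R-free and MolProbity scores wouldn't reveal the loss, and loosening the restraints would mainly admit noise.

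I therefore expect nearly flat groups throughout, mostly within a degree or two, including the two bent arginines. The ranking will largely reflect noise and model fitting, and won't reliably put that pair on top. Flatness here would not show an absence of strain. To measure it, I'd need data to about 1 Å or better, with planarity restraints relaxed or removed for well-ordered residues.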